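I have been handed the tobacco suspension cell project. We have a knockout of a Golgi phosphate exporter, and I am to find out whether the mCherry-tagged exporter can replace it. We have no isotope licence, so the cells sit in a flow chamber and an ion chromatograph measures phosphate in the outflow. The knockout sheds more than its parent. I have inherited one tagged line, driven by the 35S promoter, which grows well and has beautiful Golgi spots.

My first thought is to run that line and see whether release falls. But what would I conclude if it stayed high? Without the exporter, phosphate apparently remains in the Golgi lumen and gets secreted. With a huge excess, a little exporter can reach the plasma membrane and probably lets phosphate straight out. My chromatograph would see the same thing either way, and neither good growth nor tidy spots would settle it.

So the real job is to make at least two independent lines using the gene's own promoter, and to confirm by qPCR that their transcript levels are near the parent's. Those lines will decide whether the tag is acceptable.

I will run them beside the parent, the knockout and the 35S line. After equal phosphate feeding and a cold wash, I will collect timed fractions and extract the cells. Fractional release is the phosphate collected divided by the sum of that and the phosphate left in the cells, after subtracting any supplied by the buffer. I can read nitrate from the same runs, and unchanged nitrate release would argue against leaky cells.

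The 35S line needs its own explanation. I will image it and the new lines at identical settings with an outline stain, hunting for a dim rim. I will also compare 100 micromolar brefeldin A with solvent. The knockout's excess should disappear, while release through surface protein ought to be less sensitive. That second expectation is untested, and the drug upsets other trafficking, so I will not lean on it.

Finally, I will put the 35S construct and an empty vector into parental cells. A rise there cannot be failed rescue, since nothing was missing. Not every Golgi transporter does this, so I must check ours.

If the native-promoter lines match the parent, I will call the fusion functional, however much the inherited line releases.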